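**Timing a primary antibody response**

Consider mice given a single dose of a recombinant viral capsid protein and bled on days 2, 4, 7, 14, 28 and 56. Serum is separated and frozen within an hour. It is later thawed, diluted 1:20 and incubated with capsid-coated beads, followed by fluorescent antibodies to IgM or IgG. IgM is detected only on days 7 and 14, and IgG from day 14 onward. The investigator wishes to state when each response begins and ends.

The telling detail is that the serum went from freezer to beads unheated. Prompt freezing preserves complement, which probably coats bound antibody and hinders detection. Signals may fall two- to tenfold. The peak survives this loss but the weak edges do not, so the response looks shorter than it is. Higher dilution can restore abundant IgG, yet often fails for scarce IgM.

Representative early, peak, late and negative sera should therefore be divided, and one portion held at 56°C for 30 minutes before dilution. Longer heating may harm IgM. Both portions are titrated together from 1:20 to 1:160. A heated-to-unheated ratio clearly greater than that of negatives indicates interference.

Since heat can also raise background, each isotype, treatment and dilution requires its own cutoff, the mean plus three standard deviations of about 25 negatives. The condition that best resolves weak positives, often heated serum at 1:20, is applied to every bleed. Experience across laboratories is mixed, and readers should confirm the benefit with their own antigen before adopting it.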